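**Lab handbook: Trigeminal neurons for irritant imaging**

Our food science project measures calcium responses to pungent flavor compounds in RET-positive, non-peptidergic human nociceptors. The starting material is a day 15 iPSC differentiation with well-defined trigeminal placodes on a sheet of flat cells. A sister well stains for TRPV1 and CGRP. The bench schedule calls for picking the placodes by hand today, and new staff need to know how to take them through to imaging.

Pick the placodes as scheduled. Picking causes trouble when an experiment needs CGRP-releasing neurons, because the surrounding flat cells appear to maintain peptidergic fate. Such work calls for replating the whole culture. This project needs non-peptidergic neurons, which are what isolated placodes tend to become.

1. **Prepare coated imaging plates and warm maturation medium.** Having both ready shortens the time the tissue spends outside the incubator.
2. **Lift the placodes under a microscope, leaving the flat sheet behind.** This step matters most. Carrying the sheet along would favor the peptidergic fate, which is the wrong one for this project.
3. **Replate the picked tissue and mature it on the usual feeding schedule.** Inspect attachment and survival at each feed, since unhealthy neurons give unreliable calcium signals.
4. **Do not assign a subtype from the early stain.** Young cells of either fate show CGRP and TRPV1, so the sister well gives no reason to change course. Expect CGRP to fade.
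5. **Stain mature wells for RUNX1, RET, CGRP and a neuronal marker.** Persistent RUNX1 and RET in neurons lacking CGRP indicate the intended identity. Evidence across cell lines is limited, so repeat this check for each new line.
6. **Include a known TRPA1 agonist and a vehicle control.** Expect a little under half of the neurons to respond to the agonist, and image enough fields to allow for that. The vehicle reveals responses caused by solvent or fluid movement.
7. **Use 25 µM if you also test capsaicin.** These neurons are fairly insensitive to it, and only around a fifth are likely to respond. A sparse response alone is no reason to discard a batch.
8. **Apply the flavor compounds and report the responding fraction for each differentiation.** Neurons in one well share a history, so independent differentiations are the proper replicates.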